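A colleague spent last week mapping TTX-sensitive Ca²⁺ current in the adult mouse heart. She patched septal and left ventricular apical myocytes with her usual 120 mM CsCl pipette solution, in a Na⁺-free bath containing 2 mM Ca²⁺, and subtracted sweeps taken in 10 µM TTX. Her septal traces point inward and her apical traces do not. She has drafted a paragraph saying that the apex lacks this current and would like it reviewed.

These recordings cannot show absence. Pipette Cs⁺ leaves through cardiac Na⁺ channels while Ca²⁺ enters. TTX blocks both movements, so the subtraction gives their sum, and in mouse apex the efflux can hide the influx completely.

She should record both regions again with impermeant N-methyl-D-glucamine (NMDG⁺) inside: 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl. No salt or titrant should add Cs⁺, K⁺ or Na⁺. She can then repeat the subtraction, divide by capacitance and compare whole current–voltage curves.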